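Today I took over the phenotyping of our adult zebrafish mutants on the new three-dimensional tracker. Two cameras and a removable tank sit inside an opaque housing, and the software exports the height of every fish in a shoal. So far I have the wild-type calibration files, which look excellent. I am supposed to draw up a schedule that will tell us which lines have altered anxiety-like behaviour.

The housing is what I need to think about. If a line dives because it overreacts to open surroundings, it could swim normally in there, and better coordinates would never recover the missing behaviour. The calibration files cannot reassure me, since wild types may be indifferent to a change that transforms a mutant. Nor should I simply discard the housing, because some lines may rise to the surface only when enclosed.

So every line gets two sets of sessions with its controls. One will be inside the housing, and the other will have the tank and cameras standing free in the middle of the room. I will match water depth and brightness, and use fresh shoals.

I will convert heights into top, middle and bottom occupancy per shoal, calculate mutant minus wild type for each setup, and subtract the enclosed difference from the exposed one. A negative requires intervals that exclude a meaningful effect in both.

The evidence covers just one gene family, so I cannot predict which lines will be affected. Watching covered and uncovered home tanks will give me an independent check.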